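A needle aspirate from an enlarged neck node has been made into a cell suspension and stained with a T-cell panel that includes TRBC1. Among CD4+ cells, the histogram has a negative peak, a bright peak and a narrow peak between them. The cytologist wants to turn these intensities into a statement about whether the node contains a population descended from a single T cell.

Each αβ T cell uses either TRBC1 or TRBC2, and its descendants keep that choice. A polyclonal population therefore contains both isoforms, whereas a clone contains one.

With one antibody, we must assume that signal means TRBC1 and its absence means TRBC2. A middle peak breaks this inference. It could represent weak TRBC1 expression, a TRBC2-restricted population, or the spurious staining commonly seen in benign cells. Because these give the same observation, the peak is indeterminate. The artefact's mechanism is unsettled, so we need a second measurement.

Staining both isoforms in one tube supplies counts N1 and N2. Selection must be independent of those signals, or it manufactures uniformity. Thus we exclude γδ cells, gate on other markers and collect at least 200 events.

Let f = N2/(N1 + N2). Then R = N2/N1 = f/(1 − f). Defining restriction as over 85% of either isoform gives R > 85/15 ≈ 5.7 or R < 15/85 ≈ 0.18. The 85% limit is empirical, so check it on local benign nodes.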